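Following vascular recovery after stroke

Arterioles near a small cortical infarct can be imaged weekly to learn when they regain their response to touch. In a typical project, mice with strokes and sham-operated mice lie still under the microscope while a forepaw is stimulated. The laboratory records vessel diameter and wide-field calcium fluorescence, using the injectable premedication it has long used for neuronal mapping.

The inherited premedication is what a specialist would question. If it is chlorprothixene, even healthy arterioles may scarcely widen although calcium maps look normal, and recovery would go undetected. When awake imaging is impossible, drop that drug and use approximately 1% isoflurane at every session. Dilation then peaks later but remains as large or larger. Concentrations exceeding about 1.5% reportedly weaken it. The supporting evidence is slim, comes from auditory cortex and is not consistent between laboratories, so establish first that sham animals dilate clearly more with stimulation than without.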